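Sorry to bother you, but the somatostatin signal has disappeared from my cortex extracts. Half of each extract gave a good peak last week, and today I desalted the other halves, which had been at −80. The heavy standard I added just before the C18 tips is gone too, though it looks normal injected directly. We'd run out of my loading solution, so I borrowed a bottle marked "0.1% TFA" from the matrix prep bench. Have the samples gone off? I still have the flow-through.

Your samples are probably fine. The freshly added standard vanished too, which points to the desalting. Matrix bench "0.1% TFA" often contains 30 to 50% acetonitrile, which stops somatostatin binding to C18, so it's probably in your flow-through.

1. Ask what's in the bottle, or desalt standard in that and in fresh aqueous 0.1% TFA side by side.
2. SpeedVac one flow-through, with any saved washes, almost dry in a low-binding tube.
3. Redissolve in fresh 0.1% TFA, check the pH is below 3 and desalt on a new, conditioned tip.
4. If both peaks return, process the rest. The heavy standard will correct for losses.

If fresh solution fails too, check tip wetting and try fresh 60% acetonitrile with 0.1% TFA for elution. Keep the original tips for re-eluting.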